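Protecting a methoxy-substituted 2-pyridone on oxygen with chloromethyl ethyl ether

To protect a 2-pyridone on oxygen, the usual choice is a silver salt in a non-polar solvent. With chloromethyl ethyl ether and 4-formyl-3,6-dimethoxy-2-pyridone, silver carbonate in benzene gives only the N-alkylated isomer, with or without diisopropylethylamine (DIPEA).

Solvent switches the preference, and N-alkylation dominates in less polar solvents even without silver. With DIPEA alone, benzene gives almost entirely the N-isomer, dichloromethane favours nitrogen by about 4:1, and DMF favours oxygen by about 4:1. How the solvent does this isn't established.

The isomer matters in a later lithiation. With a methylene linking the ring to a quinoline, the O-isomer adds to a Mannich base ketone in roughly 60% yield (1.2 equivalents of LDA, THF, −78 °C, 90 minutes, then ketone for 5 hours). The N-isomer fails under the same conditions. Its anion may be too stabilised to add, but this isn't proven, and LDA might instead deprotonate another site. A less certain observation is that the N-isomer still turns the usual wine-purple, so don't take the colour as a promise of coupling.

Use DIPEA in DMF and omit silver, and start there with similar pyridones. A procedure that works is to dissolve the pyridone in DMF at about 0.3 M, add 2 equivalents of DIPEA and then 3 equivalents of chloromethyl ethyl ether, and stir for 3 hours at room temperature. Handle the chloromethyl ether as a volatile carcinogen. Separate on silica with 9:1 hexanes/ethyl acetate, and expect about 70% of the O-ether.

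These preferences are established only for this aldehyde and its derivatives. A related substrate without the aldehyde gives an O-ether in about 50% yield with DIPEA in dichloromethane at 50 °C. A related 2-quinolone may alkylate on nitrogen even in DMF, judging by carbon NMR and the protecting group's resistance to acid, yet its derivative still adds to the ketone. For ordinary alkyl halides, the silver rule remains the usual starting point.

Check a small trial by carbon NMR or HSQC before scaling up. The protecting group's OCH2O carbon appears near 91 ppm in the O-ether, whereas the N-isomer's NCH2O is expected around 71–78 ppm and can be confirmed by HMBC.

When a methoxy pyridone like this one is headed for LDA-mediated addition to a ketone, protect it using DIPEA in DMF and carry the O-isomer into the lithiation.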